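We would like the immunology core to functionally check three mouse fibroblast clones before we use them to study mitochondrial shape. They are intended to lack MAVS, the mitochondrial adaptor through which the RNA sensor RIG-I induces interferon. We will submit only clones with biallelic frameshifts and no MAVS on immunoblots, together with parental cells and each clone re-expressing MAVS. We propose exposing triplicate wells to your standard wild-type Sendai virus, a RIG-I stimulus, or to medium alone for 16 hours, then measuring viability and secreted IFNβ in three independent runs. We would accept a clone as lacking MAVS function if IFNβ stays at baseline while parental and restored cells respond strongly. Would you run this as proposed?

Your test rests on a silent well, so what matters is whether anything besides MAVS loss could silence it between adding virus and reading IFNβ.

The virus first has to enter and deliver RNA that RIG-I recognises. A clone might be poorly infectable or have lost some other part of the pathway during cloning. However, its own MAVS-restored derivative should share that defect and would fail your acceptance rule, so this is unlikely to produce a false pass.

Once inside, wild-type Sendai makes C and V proteins, which are known to oppose the interferon response, and stocks differ in the defective genomes that stimulate RIG-I most strongly. A weak stock could leave every well near baseline. But you require strong responses from parental and restored cells given the same virus, so that would appear as a failed run. Limited spread in cultures without trypsin is no obstacle either, since the first round of infection is enough for induction.

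The signal then has to pass through MAVS. Could another sensor bypass it and make you reject a true knockout? That happens in plasmacytoid dendritic cells through Toll-like receptors, but the fibroblast response to Sendai is known to depend almost entirely on RIG-I and MAVS. Re-expressed MAVS can also signal spontaneously when abundant, which your medium-only wells would reveal.

By 16 hours, secreted IFNβ should have accumulated well above background. Cells that died early could give a misleadingly low value, but you measure viability alongside it.

That leaves the possibility of a shortened protein escaping both the frameshifts and the antibody. If it still signalled appreciably, this assay should catch it. A fragment unable to signal would go unseen, but the genotypes and blots are your evidence on protein absence, and what you are asking us to establish is loss of function in interferon induction.

I am confident that the design supports that judgement, with three independent runs to show that it repeats. Yes, we would run it as proposed and use your acceptance rule unchanged.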